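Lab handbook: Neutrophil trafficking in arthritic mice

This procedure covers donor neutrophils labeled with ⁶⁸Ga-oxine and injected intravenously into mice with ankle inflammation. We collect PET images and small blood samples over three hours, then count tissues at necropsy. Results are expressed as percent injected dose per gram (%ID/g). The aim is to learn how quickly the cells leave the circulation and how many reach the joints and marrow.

1. Give deferiprone, 26 mg/kg by gavage, 30 minutes before the cells, under your animal approval. Dying cells release gallium that mimics cells in blood and bone. Controls only expose this, whereas chelation promotes its excretion.
2. Maintain coverage through the last scan, because leakage continues. The schedule is three doses daily, so this session needs only the first. For ⁸⁹Zr, substitute intramuscular deferoxamine at 50 mg/kg.
3. Include labeled cells without chelator. The difference estimates removable background.
4. Compare label retention in chelator and buffer for three hours, with detergent-lysed cells as a release control. Stripping is not expected, but evidence is thin.
5. Run free gallium with and without chelator, because clearance is incomplete.
6. Convert donor-specific blood qPCR using %ID/g = 100 × cells per gram ÷ cells injected. The ratio of areas under the radioactivity and qPCR curves should approach one. Correlation can hide large errors.
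7. Count marrow separately from bone, since true homing should survive chelation. Remaining signal may still include engulfed debris.

Reconsider chelation if renal impairment or iron depletion matters in your model.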